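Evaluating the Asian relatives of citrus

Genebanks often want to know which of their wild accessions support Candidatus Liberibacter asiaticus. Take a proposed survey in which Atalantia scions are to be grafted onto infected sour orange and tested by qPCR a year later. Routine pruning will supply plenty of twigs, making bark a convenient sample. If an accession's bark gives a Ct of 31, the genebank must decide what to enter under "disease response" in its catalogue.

A twig on an infected rootstock is a poor basis for that entry. In greenhouse Oceanian citrus on infected Rangpur lime, stems can be positive as far as the shoot tip even though leaves and forced regrowth remain negative and budwood does not pass on infection. Whether Atalantia on sour orange behaves likewise is unsettled, so a signal confined to its stem should be treated as unresolved.

The first step is to sample bark again, together with midribs and young flush from the same shoot, extracting each separately and including susceptible and uninfected controls. Leaves that are repeatedly positive rule out full resistance.

Where only bark amplifies, three comparisons with sweet orange scions are needed, all on rootstocks confirmed to be infected. Leaves are monitored for two years. Apical budwood is grafted onto healthy sweet orange, whose leaves are tested after one and two years. Finally, the scion is shortened to 5 cm above the union and its new leaves are tested after 30 days.

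The genebank should therefore retain the accession, enter "unresolved", and return to that shoot for midribs and flush.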